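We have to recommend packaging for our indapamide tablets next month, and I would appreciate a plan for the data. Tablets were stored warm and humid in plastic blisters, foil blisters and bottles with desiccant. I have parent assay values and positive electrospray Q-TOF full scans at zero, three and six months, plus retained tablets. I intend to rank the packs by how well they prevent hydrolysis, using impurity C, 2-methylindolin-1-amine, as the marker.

Most people would begin by extracting the calculated [M+H]⁺ at m/z 149.1073 and plotting its area against time. That could make every pack look protective, because this easily oxidised amine can appear mainly as [M+H−2H]⁺, outside the extraction window.

1. Reprocess every file with 147.0917 as the primary trace and 149.1073 as a separate supporting trace. This change matters most. Start at ±0.003 Da and adjust to your mass accuracy. Indapamide is acylated and stays on its usual [M+H]⁺.

2. Inject fresh impurity C in full scan at low collision energy, then spike it into tablet extract. Adopt the ion with the best reproducible signal-to-noise ratio. The default comes from a single instrument and the sensitivity gain is unknown, so your standard has the last word. Do not reject small peaks for lacking the weaker ion.

3. Fix the identity by retention time. The degradant 2-methylindol-1-amine also gives 147.0917, with an identical ion formula, so run its standard too if available. Matching, coeluting profiles at both masses point to oxidation after the column. A separate peak points to another compound and must be integrated separately.

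4. Check response and ion ratio at several concentrations, in fresh and aged tablet matrix, and throughout the run. Otherwise, variable oxidation could pass for a packaging effect.

5. Wherever the amine is missing, look for further oxidation products, including [M+H−4H]⁺ at 145.0760. Also analyse retained tablets in negative mode for 4-chloro-3-sulfamoylbenzoic acid at 233.9633. This is the other half of the cleaved drug, and it can reveal hydrolysis after the amine has gone.

6. Compare the products with the loss of parent for each pack, and rank on that combined evidence. A pack with little impurity C but accumulating acid has not prevented hydrolysis.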